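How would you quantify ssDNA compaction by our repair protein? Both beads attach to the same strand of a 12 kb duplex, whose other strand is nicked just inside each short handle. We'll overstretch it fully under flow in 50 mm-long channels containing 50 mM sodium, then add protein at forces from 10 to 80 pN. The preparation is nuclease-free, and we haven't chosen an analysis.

Cleavage of the tether would be the common fear, but your preparation has no nuclease. I would also ask of any melted duplex whether a slack partner could take up part of the tension, since that lets the loaded strand relax. Where the complement lingers, protein can probably couple the two, mimicking about 0.05 nm/nt of compaction at 80 pN.

Your two nicks settle this. Full overstretching frees the segment between them, and the flow carries it off before protein arrives. That is a standard way to make true ssDNA, on which shortening can be read directly.

Use the ordinary analysis. Fit the bare curve to the extensible freely jointed chain, subtract the protein-saturated extension from the bare one at each force, and divide by the number of single-stranded nucleotides. Report that as compaction, with no correction for load sharing.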